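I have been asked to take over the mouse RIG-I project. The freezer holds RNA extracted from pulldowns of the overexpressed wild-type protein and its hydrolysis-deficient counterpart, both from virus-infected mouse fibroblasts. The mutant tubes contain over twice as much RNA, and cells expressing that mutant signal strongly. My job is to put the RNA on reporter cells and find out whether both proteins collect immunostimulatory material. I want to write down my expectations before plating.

My first thought is that extra RNA should roughly halve the potency. But that assumes the mutant still gets its full share of viral RNA. A RIG-I that cannot hydrolyze ATP stays stuck on plentiful host duplexes, probably leaving little protein free for anything viral. I should expect its RNA to read close to background. Its strong signaling is no reassurance, since it can respond to host RNA that normal reporter cells ignore.

That makes good blanks essential, so I need irrelevant-protein and RNA-binding-mutant pulldowns from infected fibroblasts. I will transfect 250 ng per well in 24-well plates and convert background-subtracted signals to relative potency using serially diluted wild-type RNA. Then I will multiply potency by the mutant's fold yield per recovered protein. Simple dilution gives about one, whereas lost ligand gives far less. An undetectable signal gives me only an upper bound.

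I am extrapolating from human RIG-I, where competition is itself an inference. I will therefore check for 28S enrichment and measure viral RNA in both inputs and pulldowns.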